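# Asymmetric monoasters do not show whether a protein promotes or restrains microtubule growth

## An assembly promoter can look like an inhibitor

In HeLa cells, depleting a protein that promotes microtubule assembly produces the phenotype usually read as excessive growth. The known case is DRG1. Its knockdown increases asymmetric monoasters, the lopsided single-pole spindles scored after three hours in 70 µM monastrol, and 2 nM taxol rescues this. Yet purified *Xenopus* DRG1 drives tubulin polymerisation and protects microtubules from cold, and depleted cells regrow their spindles more slowly after chilling.

Because taxol-rescued asymmetry is associated with faster plus-end growth, it is tempting to conclude that the missing protein normally restrains assembly. That inference risks getting its role backwards.

One possible explanation is that losing either a positive or a negative regulator produces asymmetry. Alternatively, depletion may really speed plus ends indirectly, for example by leaving more tubulin free. Either way, the phenotype cannot tell you whether the protein itself promotes or restrains assembly.

## Establishing direction separately

A workable approach is to assign a role when independent biochemical and cellular assays agree.

- **Polymerisation:** Incubate 1 µM protein with 5 µM tubulin (one-fifth fluorescently labelled) and 1 mM GTP for 30 minutes at 37 °C. Fix and look for filaments by microscopy, confirming that buffer and BSA controls do not assemble. Detecting inhibition instead requires enough tubulin for controls to assemble.
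- **Stability:** Polymerise 12 µM tubulin with 1 mM GTP and no taxol for an hour at 37 °C, with and without 5 µM protein. Chill on ice for 30 minutes, centrifuge cold, and compare pelleted polymer.
- **Regrowth:** Chill control and depleted cells on ice for an hour, rewarm, and follow prometaphase spindle volume. Include time zero, because surviving microtubules can seed recovery.

These assays measure overall assembly and stability, not plus-end speed.

## Checking plus-end speed in your cells

Results differ between labs, and whether this pattern extends to other assembly promoters or cell types isn't established, so check it in your own system. Where depletion gives taxol-rescued asymmetry, compare the speeds of EB3 comets, which mark growing plus ends, in depleted and control mitotic cells side by side. The usual reading of speed holds only if depleted cells have faster comets, and even that would not establish the protein's own role.

## What to conclude from monoasters

The monoaster assay remains useful as a screen for involvement in spindle microtubule dynamics. By default, report taxol-rescued asymmetry as involvement with direction undetermined, and call the protein a promoter or an inhibitor only on independent evidence.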